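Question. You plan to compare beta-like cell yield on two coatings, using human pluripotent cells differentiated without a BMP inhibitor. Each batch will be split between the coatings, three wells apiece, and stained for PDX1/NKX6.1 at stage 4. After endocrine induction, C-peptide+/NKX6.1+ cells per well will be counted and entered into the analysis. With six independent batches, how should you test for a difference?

Model answer. An intermediate stain appears in this plan, and such readings flatter a process when they are taken as proof of steps still to come. A designed protein, for example, can be folded and heat-stable yet barely bind its target. Likewise, without BMP inhibition, PDX1+/NKX6.1+ cells can co-express intestinal CDX2 and give very few endocrine cells.

That error requires the early reading to substitute for the outcome. Here the analysed quantity is the beta-like count itself, taken after induction. Any progenitors that fail are already reflected in it.

The ordinary analysis is therefore correct. Average the three wells for each coating within each batch, and treat the batches as six paired replicates. Use a paired test, on a log scale if differences are proportional, and report the effect with its confidence interval.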